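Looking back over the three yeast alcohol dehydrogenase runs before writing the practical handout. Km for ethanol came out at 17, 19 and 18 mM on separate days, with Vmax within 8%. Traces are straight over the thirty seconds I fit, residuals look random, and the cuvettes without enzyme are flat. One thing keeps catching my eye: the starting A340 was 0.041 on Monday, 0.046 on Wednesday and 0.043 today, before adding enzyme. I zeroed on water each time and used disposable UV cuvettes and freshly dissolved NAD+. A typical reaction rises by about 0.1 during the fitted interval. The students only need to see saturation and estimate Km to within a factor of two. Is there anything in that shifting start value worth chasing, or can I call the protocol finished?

You can call the protocol finished. A spread of 0.005 in starting absorbance is ordinary for disposable cuvettes and freshly made solutions, and a reading around 0.04 is reasonable when you zero on water, since the NAD+ and buffer contribute a little. A constant offset doesn't affect the slope, and your flat enzyme-free controls show that there is no background rate. Km values of 17 to 19 mM are about what you'd expect for yeast ADH and far tighter than the students need.

A few things are worth putting in the handout:

- Tell them to expect a small starting absorbance, around 0.04 to 0.05, and to use the slope.
- Have them add enzyme last, mix promptly and fit the same thirty seconds each time.
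- Make sure the ethanol series spans roughly 4 to 200 mM, so that the curve visibly levels off.

On the day, keep the ethanol stocks capped, and dilute the enzyme fresh and hold it on ice, as dilute ADH can lose activity over a long class.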